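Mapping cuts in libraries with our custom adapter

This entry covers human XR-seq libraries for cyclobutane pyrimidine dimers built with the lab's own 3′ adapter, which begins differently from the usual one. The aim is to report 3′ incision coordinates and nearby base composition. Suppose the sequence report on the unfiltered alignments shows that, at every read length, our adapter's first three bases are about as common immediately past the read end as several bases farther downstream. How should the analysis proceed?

1. Recall what would make the ends misleading. With the usual adapter, short human dimer reads are very often followed in the reference by that adapter's first three bases, probably through mispriming and trimming. Those libraries need matching reads removed. The effect isn't established for other adapters, so ours is judged by its own flanks.

2. Read the report by length, because trouble appears as a sharp spike directly past the ends of short reads. Here the adjacent and downstream frequencies are similar throughout. The signature is absent, which supports interpreting the ends normally.

3. Keep all reads that pass routine quality checks, including those whose next three bases happen to match our adapter. Removing them would only cost useful data.

4. Place each incision just beyond the read's 3′ base. This is the highest aligned coordinate on the plus strand and the lowest on the minus strand, since the strands run in opposite directions.

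5. Orient the surrounding sequences by strand so that equivalent positions line up. Compare them with the ordinary background and report the coordinates and composition.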